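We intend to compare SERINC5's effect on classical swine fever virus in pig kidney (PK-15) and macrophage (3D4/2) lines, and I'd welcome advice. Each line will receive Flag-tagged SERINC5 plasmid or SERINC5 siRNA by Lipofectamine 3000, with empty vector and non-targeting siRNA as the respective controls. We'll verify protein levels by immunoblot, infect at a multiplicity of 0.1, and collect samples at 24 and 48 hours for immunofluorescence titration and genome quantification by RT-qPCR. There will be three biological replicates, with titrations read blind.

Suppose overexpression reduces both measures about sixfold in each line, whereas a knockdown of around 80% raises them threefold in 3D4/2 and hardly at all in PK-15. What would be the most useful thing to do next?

Less virus with extra SERINC5 and more virus after its depletion would indicate that it restricts infection, with titres and genome counts in agreement.

Could you simply be changing how healthy the cells are? Your controls share the lipid and nucleic acid exposure, so any damage would have to be specific to SERINC5. A sixfold drop would probably take substantial cell loss or stress, which should be apparent in the monolayers and lysates. The knockdown would also have to make 3D4/2 cells three times as productive, whereas siRNA toxicity usually lowers yield. Cell health is therefore an unlikely explanation for the pattern.

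The informative part is the difference between lines. PK-15 cells respond to added SERINC5, so they have whatever else the restriction requires, yet removing most of their own makes little difference. The simplest explanation is that they start with too little to matter. Alternatively, they may have so much that the remaining 20% suffices, although the strong response to overexpression makes that less likely. An 80% knockdown cannot distinguish these, because it is measured against each line's own baseline.

I would next compare endogenous SERINC5 directly between the lines, on the same immunoblot with equal protein loading and supporting RT-qPCR, before infection and at 24 and 48 hours. Lower levels in PK-15 would fit the weak knockdown effect, while similar or higher levels would make a complete knockout the sensible follow-up.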